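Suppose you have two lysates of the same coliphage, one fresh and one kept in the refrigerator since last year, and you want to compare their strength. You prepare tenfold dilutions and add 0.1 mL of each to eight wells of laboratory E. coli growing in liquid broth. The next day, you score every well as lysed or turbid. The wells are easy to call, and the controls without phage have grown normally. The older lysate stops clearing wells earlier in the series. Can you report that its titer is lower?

The detail a phage biologist picks out is that these cells are in liquid. With a low titer from plaque plates, we would ask about the overlay. Conventional 0.5–0.75% gels can undercount severalfold, and dilute agarose can give fewer plaques than matching agar, half as wide or less, probably by hindering movement. There we would start at 0.3% agar and check that counts had plateaued.

These wells contain no gel to hold the phage back, so go ahead with the usual endpoint calculation. Work out the fraction of wells lysed at each dilution. Find the two dilutions on either side of one half, and interpolate on the log scale to estimate where half would lyse. Take the reciprocal of that dilution and divide by 0.1 mL. You now have 50% infectious doses per milliliter.

Do this for both lysates, and repeat with independent dilution series to estimate the uncertainty. If the gap clearly exceeds that uncertainty, report that the older lysate has the lower titer.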